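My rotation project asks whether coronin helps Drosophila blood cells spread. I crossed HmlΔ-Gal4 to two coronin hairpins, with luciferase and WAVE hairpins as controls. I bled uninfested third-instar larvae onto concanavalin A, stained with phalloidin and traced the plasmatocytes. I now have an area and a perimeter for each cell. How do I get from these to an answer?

A hairpin changes an outline when it is expressed in the measured cell and removes a protein that shapes that cell. Both conditions can fail in wasp-induced lamellocytes, which turn off HmlΔ-Gal4 and look normal after WAVE knockdown. Those cells call for Tep4-Gal4 and a frl, Rac2 or Cdc42 control.

You traced plasmatocytes from uninfested animals. They express HmlΔ-Gal4 and need WAVE to build lamellipodia, so both conditions hold and your design stands.

The measurement follows from geometry. An evenly spreading cell approaches a circle, with area πr² and perimeter 2πr. The quantity 4π × area / perimeter² therefore approaches 1. When the lamellipodium gives way to spikes, perimeter grows relative to area and the value falls.

Calculate this circularity for each cell, then average it and area within each independent bleed. Confirm that WAVE RNAi lowers circularity relative to luciferase RNAi. Finally, compare each coronin hairpin with luciferase. A matching shift with both supports a role in spreading, while no shift calls for the usual check of knockdown.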